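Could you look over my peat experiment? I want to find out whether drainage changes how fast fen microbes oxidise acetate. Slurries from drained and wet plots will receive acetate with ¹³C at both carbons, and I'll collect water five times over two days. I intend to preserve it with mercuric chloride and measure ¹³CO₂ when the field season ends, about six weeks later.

Your vials will hold labelled organic carbon for six weeks, so give each an independent record of acetate consumption. Signs of metabolism sometimes persist in nominally well-poisoned samples from seagrass slurries given sucrose. Whether peat behaves likewise is unknown, but any ¹³CO₂ produced in storage would look like acetate oxidation in your incubation.

1. Collect 5 ml each time, including at the start. Put 2 ml straight into a −20 °C freezer for acetate analysis by GC–MS.
2. Close the remainder in a gas-tight, nitrogen-filled vial with 50 µl of saturated mercuric chloride. Tick off both dosing and mixing.
3. Double the molar acetate loss to count both labelled atoms. Exclude and report vials whose inorganic ¹³C above background overshoots this beyond analytical error. This screen has seen practical use, without a comparison against mercury alone, and carbon entering biomass leaves room for failures to pass.
4. Poison spare live peat water, add label, and measure half now and half at six weeks. Store labelled poisoned sterile and unpoisoned controls alongside.

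If any stored poisoned vial clearly exceeds the fresh and sterile ones, verify dosing and mixing, shorten storage and retest.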